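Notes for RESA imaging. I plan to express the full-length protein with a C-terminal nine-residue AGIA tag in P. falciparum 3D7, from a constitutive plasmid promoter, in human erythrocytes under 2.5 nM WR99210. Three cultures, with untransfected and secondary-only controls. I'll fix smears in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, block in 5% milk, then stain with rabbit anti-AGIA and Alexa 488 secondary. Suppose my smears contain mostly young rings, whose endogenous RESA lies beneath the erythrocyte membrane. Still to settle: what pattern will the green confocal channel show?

Let's follow the protein first. RESA is made in late schizonts, stored in dense granules, released into the vacuole after invasion and exported to bind spectrin. Could our tag divert it? The export information is near the N terminus and the spectrin-binding region is internal, so nine C-terminal residues are unlikely to disturb either, or to obstruct unfolding for export.

Our promoter deserves more thought, because RESA made at the wrong time or in excess could linger in the parasite or vacuole. To lose the peripheral pattern, though, we would need most of it stranded. Constitutive expression should include the granule-loading period, and young rings are competent to export, so some additional internal signal is likelier.

Now we take the handling. WR99210 selects for the plasmid without equalizing copy number, so brightness will vary. Smearing and drying flatten the cells, which can make a rim look partly filled in. Paraformaldehyde crosslinks mainly through lysines, which the tag, EEAAGIARP, lacks. Triton removes lipid and some hemoglobin, but spectrin-bound RESA resists extraction, especially once fixed, and becomes accessible to antibody. Milk has no particular reason to mask this epitope. Our controls will reveal stray antibody binding and green autofluorescence, and residual hemoglobin should not appreciably hide Alexa 488 in so thin a layer.

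We should therefore see a green rim outlining each expressing, ring-infected erythrocyte, just beneath its membrane, perhaps with some signal at the parasite itself. Uninfected cells and both controls should show only faint background.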